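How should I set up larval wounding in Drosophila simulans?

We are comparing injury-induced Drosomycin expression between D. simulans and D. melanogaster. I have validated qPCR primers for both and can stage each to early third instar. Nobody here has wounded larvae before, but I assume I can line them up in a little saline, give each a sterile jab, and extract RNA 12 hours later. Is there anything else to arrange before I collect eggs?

Do the jabbing under mineral oil, and let the larvae sit in it on ice for ten minutes afterward. In saline, internal pressure tends to drive gut and fat body out of the opening, leaving fewer intact animals for RNA. A sharper needle will not reliably stop this.

Pipette 50 µL of oil onto roughly eight layers of parafilm and add rinsed larvae. With a tungsten tip about 1 µm across, pierce the side of abdominal segment 7 or 8 while it is submerged. After the cold hold, reject any animal with tissue hanging out and put the rest on fresh food. Run unwounded larvae of each species through the oil and ice too. At 12 hours, collect wounded larvae only if a dark clot marks the spot.

This advice comes from qualitative experience, and I would not assume that it works equally well in both species. Try a small batch of each, recording extrusion after the hold and survival the following day. If organs still emerge often, check oil coverage first and needle depth second.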